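Alkali pulls DNA strands apart, and transposase library preparation needs them together. Yet I read that certain alkaline extracts of tuberculosis cultures sequence well after clean-up. Nobody knows how enough usable DNA survives or re-forms.

Collagen IV is another surprise. Collagenase chops it into fragments that routine mass spectrometry searches overlook, but it still registers strongly, probably thanks to resistant end domains. Both times, I would have rejected a workable measurement without trying it.

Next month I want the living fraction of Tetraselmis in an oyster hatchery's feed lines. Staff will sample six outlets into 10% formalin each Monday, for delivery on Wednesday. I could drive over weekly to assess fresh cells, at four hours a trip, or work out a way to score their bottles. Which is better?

My only reason for driving is a belief that processing wipes out the answer, and detection can survive on very little. Formalin is my alkali, and dye exclusion is the possible survivor. Assuming it lost could cost me needless journeys.

I'll try the bottles first. Coral symbionts fixed alive in 10% formalin reportedly still reject trypan blue, while previously dead ones stain. That is unexplained and may not hold for Tetraselmis. So I'll fix healthy cells, heat-killed cells and known mixtures, wait two days, and give them five minutes in 0.16% dye. If colour recovers the known proportions, I'll score the bottles by dye. If not, I'll drive.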